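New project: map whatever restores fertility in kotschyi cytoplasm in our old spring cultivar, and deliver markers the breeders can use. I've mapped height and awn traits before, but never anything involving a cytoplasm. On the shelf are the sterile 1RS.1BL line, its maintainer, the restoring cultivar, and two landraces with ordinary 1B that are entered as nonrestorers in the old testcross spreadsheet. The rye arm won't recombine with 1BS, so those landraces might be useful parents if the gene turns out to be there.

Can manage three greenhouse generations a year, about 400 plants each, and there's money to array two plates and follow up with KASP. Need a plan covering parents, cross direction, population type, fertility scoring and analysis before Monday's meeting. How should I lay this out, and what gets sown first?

I'd use a three-way testcross, with the sterile line as female and a restorer × landrace F1 as male. Your likeliest gene is Rf(multi), also called Rfv1, on 1BS. The two wheat arms can recombine in that F1, and every offspring inherits kotschyi cytoplasm from its mother, so all can be scored. However, nearly all wheats with ordinary 1B restore this cytoplasm, and a nearly sterile testcross F1 can hide a working allele that restores normally after one backcross. Retest those landraces through that backcross, because if they carry the restorer too, it won't segregate.

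Sow all five lines now, in three batches a week apart, and check their 1BS/1RS status with markers. In generation one, cross the restorer to both landraces, and pollinate the sterile with each of the other four lines. Keep DNA and selfed seed from every male.

In generation two, score about ten plants per testcross. The restorer's should be fertile, and the maintainer's and a promising landrace's sterile. Pollinate sterile landrace testcrosses with the maintainer. Meanwhile, put each restorer × landrace F1 onto 25 to 30 sterile heads. In generation three, grow about 350 offspring from the family with the more promising landrace, with fertile and sterile F1 checks scattered among them. Add about ten marker-selected 1B/1RS.1BL backcross plants per landrace. If they set seed like the fertile F1 check, that landrace restores, so score them before paying for arrays.

Bag three heads per plant before flowering and count grains in the two basal florets of each spikelet. Record flowering date, avoid heat around meiosis, and stain pollen from doubtful plants. A 1:1 split suggests one major gene, but run QTL analysis on the seed set itself, using a backcross model in R/qtl, to catch modifiers.

Array the parents and about 180 random offspring, then run flanking KASPs on everything. Inspect the 1BS clusters by eye, because with rye opposite them, calls will often look homozygous. Validate the closest markers on breeders' lines of known restoring ability.

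If both landraces restore, as they well may, request a 1B line with the locus physically removed. Triticum spelta var. duhamelianum is the traditional nonrestorer, but needs the same backcross check. As insurance, pollinate emasculated sterile × restorer F1s with the maintainer in generation two. That backcross can assign restoration to the arm and map loci elsewhere, though it cannot resolve position within 1BS.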